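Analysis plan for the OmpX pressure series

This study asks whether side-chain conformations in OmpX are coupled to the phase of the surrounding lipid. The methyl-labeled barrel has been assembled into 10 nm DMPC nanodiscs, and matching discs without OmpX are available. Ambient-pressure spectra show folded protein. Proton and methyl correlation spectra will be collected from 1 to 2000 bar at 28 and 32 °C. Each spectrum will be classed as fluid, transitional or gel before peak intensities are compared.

Phase labels will come from the OmpX-containing sample itself. A single small barrel can lower the effective melting temperature by about 10 °C, so a pure-lipid diagram could mislabel some 600 bar of the series as gel.

Provisional midpoints will follow P ≈ 60 bar/°C × (T − 25 °C) + ΔP. Taking ΔP as 600–650 bar gives roughly 800 and 1050 bar. Because this offset has narrow support, it will be measured against the matching empty discs.

Acyl-chain intensities will be recorded at 100 bar intervals after 15 minutes of equilibration and fitted to sigmoids. An inflection will count as gelation only if it lies higher at 32 °C and disappears in a low-melting unsaturated lipid control. The loaded sample's two plateaus will define the fluid and gel classes, with intervening points classed as transitional.

The gel label will refer to outer lipids. The two shells adjoining OmpX will be reported as probably fluid-like, on simulation evidence alone. Methyl intensity losses will be examined for transfer to a second peak before being attributed to relaxation.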